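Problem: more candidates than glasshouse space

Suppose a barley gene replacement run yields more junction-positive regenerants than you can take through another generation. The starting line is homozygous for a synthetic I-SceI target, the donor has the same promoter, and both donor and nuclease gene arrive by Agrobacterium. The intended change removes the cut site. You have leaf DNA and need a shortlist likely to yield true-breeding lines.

Action: Rank the plants by resistance to digestion. Check primers for extra binding sites throughout the transferred DNA, then amplify across the target with a pair recognizing both alleles. Digest with I-SceI, including starting-line product that must cut completely. Score about 0, 50, 75 or 100% cut, and shortlist junction-positive plants that are fully or largely resistant.

Reason: Half-cut plants with correct junctions look heterozygous but usually fail to transmit targeting. Some contain recombined donor at another locus. Others do not pass on the junction, and chimerism is one thing to suspect there. Heritable events concentrate in the resistant tenth or so of transformants.

Oversized junction: This can be donor inserted into donor or real but imperfect targeting. Keeping a resistant plant with one is an option if the defect is tolerable.

Follow-up: Resistant plants can fail too. Self each and test about twelve offspring, seeking loss of the original allele and only donor-derived target product. Check both ends for rearrangement. Allocate space to half-cut plants only after the resistant candidates are housed.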